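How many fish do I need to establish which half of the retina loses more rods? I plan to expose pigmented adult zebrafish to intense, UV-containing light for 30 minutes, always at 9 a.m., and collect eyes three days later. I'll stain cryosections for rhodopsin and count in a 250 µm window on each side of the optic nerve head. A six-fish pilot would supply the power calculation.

Circadian variation in light sensitivity might ordinarily inflate your sample size, but a fixed exposure time controls that.

Before calculating power, look at how the regions are defined. Your question concerns halves, while your boundary is simply a structure that is easy to see. If that structure is displaced, part of one half is scored as the other in every specimen, and replication only makes the wrong answer more precise.

The zebrafish nerve head sits within the ventral half. With your kind of exposure, rods are lost in a narrow band lying mostly ventral of the midpoint, yet dorsal of the nerve. Your pilot could therefore show a convincing dorsal excess for a predominantly ventral lesion.

Base the pilot on true halves. Trace the retina from ventral to dorsal margin, call that length L, and divide at L/2. Mark the rod lesion's borders using a fixed threshold, such as at least 50% less rhodopsin signal than at matching positions in unlesioned retina. Express the damaged length in each half as a percentage of L/2, keeping any cone measurements separate. Then calculate your sample size from the standard deviation of the within-fish differences and the smallest difference you care about.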